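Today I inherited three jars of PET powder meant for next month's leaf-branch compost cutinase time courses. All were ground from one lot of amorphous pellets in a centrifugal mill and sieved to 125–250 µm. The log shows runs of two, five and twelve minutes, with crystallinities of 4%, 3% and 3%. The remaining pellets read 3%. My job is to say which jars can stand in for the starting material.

It is tempting to approve all three, but those figures only count crystals. Grinding, probably through its heat, can turn mobile amorphous PET (MAF) into rigid amorphous PET (RAF), which is harder to hydrolyze. That would show up as a shorter glass-transition step.

I'll run room-temperature-dried pellets and powders in triplicate, using 5–10 mg from 0 to 300 °C at 10 °C/min on a DSC calibrated for heat capacity. Only the first heating preserves the milling history. The gap between baselines extrapolated to the transition midpoint, in W/g, divided by 0.167 K/s gives ΔCp. If peaks crowd the baselines, I'll need a modulated scan's reversing signal.

Then MAF = ΔCp/(0.405 J/(g·K)), and RAF = 1 − crystallinity − MAF. A jar passes if both lie within five points of the pellets and crystallinity lies within three. I'll replace failures with pre-frozen, cold-milled material.

Those limits are unvalidated, and bulk scans can overlook surface damage. I'll therefore also digest cooled and uncooled grinds of equal sieve size to see whether product release follows MAF.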